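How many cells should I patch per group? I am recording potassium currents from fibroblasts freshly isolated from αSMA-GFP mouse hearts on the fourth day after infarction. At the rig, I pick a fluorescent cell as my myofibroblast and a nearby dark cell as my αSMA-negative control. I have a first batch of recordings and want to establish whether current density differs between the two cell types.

Settle what your controls are first, because more recordings cannot correct mistaken identities. This early, green usually means αSMA-positive, but only around a fifth of αSMA-positive cells glow. If half your fibroblasts contain the protein, nearly half your dark controls will too.

That estimate rests on limited evidence, so fix part of a day-4 preparation and co-stain GFP and αSMA. Exclude immune, endothelial and mural cells, and set thresholds with injured nontransgenic, uninjured and minus-one controls. The contaminated share of dark cells is p(1 − s)/(1 − ps/v), where p is αSMA prevalence, s is the proportion of αSMA-positive cells that glow, and v is the proportion of glowing cells with αSMA.

Unless that share is under about 10%, with s and v over 90%, change the design. You could mark each patched cell and classify it by antibody afterwards, provided it survives pipette withdrawal. You could also validate day 10, when agreement is much better but the biology differs. Failing both, report your comparison as reporter-positive cells versus a mixed population.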